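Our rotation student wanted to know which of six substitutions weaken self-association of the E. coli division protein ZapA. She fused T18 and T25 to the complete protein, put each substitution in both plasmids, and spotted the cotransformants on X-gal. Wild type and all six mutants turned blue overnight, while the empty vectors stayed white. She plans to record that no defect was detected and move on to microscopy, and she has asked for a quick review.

ZapA is a soluble cytoplasmic protein with no transmembrane helix, and that settles the choice of construct.

A uniformly blue mutant panel deserves suspicion when a membrane-anchored protein associates through its periplasmic domain. Confinement to the membrane may concentrate the fusions enough to saturate the reporter, or periplasmic partners may bridge them, although neither explanation is established. For such a protein, you would delete the tail and anchor and test the tagged domain in the cytoplasm. ZapA already resides there and has no anchor to remove, so the complete protein was the right thing to test.

The rest of her design is sound. Both partners carry each substitution, wild type supplies the positive reference, and the white empty vectors show that background is low.

She should photograph the plate, record that none of the substitutions detectably reduced the signal, and start the microscopy. That wording suits a qualitative assay, which can miss modest changes in affinity. Imaging will address the separate question of whether the mutants support normal division.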